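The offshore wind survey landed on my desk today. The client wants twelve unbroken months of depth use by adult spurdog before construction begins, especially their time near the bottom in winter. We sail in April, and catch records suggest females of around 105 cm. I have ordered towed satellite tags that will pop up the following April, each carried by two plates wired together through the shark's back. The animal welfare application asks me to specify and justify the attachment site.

Counting from April, six to seven months takes me to October or November. That is when I could start losing tags if I chose the easy site, in the muscle toward the fin's rear, because wires can work right out of that shallow tissue. Winter would be missing from the data.

So the site I will specify is the cartilaginous base of the first dorsal spine, with the forward wire passing through it. Both padded plates must sit far enough ahead for their first holes to line up with that base. I will pierce it from side to side with a hollow needle, using the extra resistance as a guide, then make a parallel passage through muscle at the second holes and wire the plates together.

For welfare, I must miss the spine itself and the vertebral column. With no set depth to follow, I will confirm the route by dissecting a female of comparable size first.

I should also state that year-long retention has only limited support. I will budget for retrieving early tags, because any still wearing plates and harness would suggest that the tissue gave way.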